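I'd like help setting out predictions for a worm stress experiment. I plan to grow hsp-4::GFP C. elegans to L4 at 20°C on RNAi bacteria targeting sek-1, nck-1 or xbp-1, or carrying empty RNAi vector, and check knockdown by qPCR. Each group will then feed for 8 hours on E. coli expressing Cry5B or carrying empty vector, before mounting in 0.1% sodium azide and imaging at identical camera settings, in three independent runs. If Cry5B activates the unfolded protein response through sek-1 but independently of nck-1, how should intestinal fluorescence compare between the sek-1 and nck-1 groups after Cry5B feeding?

I'll start with what these methods rely on. Feeding RNAi and hsp-4::GFP were established in C. elegans, and here they need a tissue that takes up dsRNA and mounts an IRE-1/XBP-1 response. The intestine does both well, and it is also Cry5B's target. Knockdown established by L4 should comfortably outlast eight hours on different bacteria.

Could either knockdown simply disable the reporter? That would require a broad failure of induction or GFP production, and neither gene is a core component of that machinery. Bright nck-1 animals would answer the worry for that group directly. For sek-1, I think it unlikely, and a parallel tunicamycin treatment would confirm that the reporter remains inducible. Brief azide exposure is shared by all groups and leaves too little time to make appreciable new GFP.

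So, if the hypothesis holds, I predict clearly dimmer intestines in the sek-1 group than in the nck-1 group after Cry5B feeding. The nck-1 animals should show strong induction over their own no-toxin controls, like the empty-vector RNAi animals. The sek-1 animals should stay near their baseline, with perhaps some residual induction from incomplete knockdown, and xbp-1 animals should show little or none.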